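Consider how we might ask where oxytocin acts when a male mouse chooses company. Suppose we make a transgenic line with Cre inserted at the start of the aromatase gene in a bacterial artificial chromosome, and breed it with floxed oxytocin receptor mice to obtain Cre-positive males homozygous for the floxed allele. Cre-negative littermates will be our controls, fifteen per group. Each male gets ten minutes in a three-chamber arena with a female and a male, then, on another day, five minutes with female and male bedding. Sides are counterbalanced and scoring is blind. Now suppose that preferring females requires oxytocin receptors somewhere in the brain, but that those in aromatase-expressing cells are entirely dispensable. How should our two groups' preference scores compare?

A bacterial artificial chromosome carries a long stretch of DNA around the aromatase gene, usually enough to give Cre much the same expression pattern as aromatase itself. Wherever Cre is made, it permanently excises the floxed receptor sequence. Our Cre-positive males therefore lose oxytocin receptors in cells that express aromatase, or did so during development, and keep them elsewhere. Their Cre-negative littermates carry the same floxed alleles, which function normally until recombined.

We might wonder whether the transgene does something beyond this. Because Cre occupies the start of the coding sequence, the construct should not supply extra aromatase, and because it integrates elsewhere in the genome, the mouse's own aromatase genes remain intact. We thus have no reason to expect altered oestrogen synthesis. Such transgenes can be expressed in unintended cells, but to change our answer Cre would have to remove the receptor from a substantial share of the particular neurons that support the preference. Nothing here points to that, and a routine reporter cross would show how faithful the line is.

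The prediction then follows from our premise. The receptors we have removed are dispensable, and the ones that matter are still present, so the two groups should have similar preference scores. Both should spend more time with the female than with the male in the three-chamber arena, and both should investigate female bedding more than male bedding. If we score preference as female time minus male time, divided by their sum, both group means should lie above zero, with overlapping individual values and only sampling variation between them.

We would report the difference between genotypes with its confidence interval, since fifteen males per group can exclude a large effect more firmly than a small one. A preserved preference is just what we expect when oxytocin is needed but acts through other cells.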